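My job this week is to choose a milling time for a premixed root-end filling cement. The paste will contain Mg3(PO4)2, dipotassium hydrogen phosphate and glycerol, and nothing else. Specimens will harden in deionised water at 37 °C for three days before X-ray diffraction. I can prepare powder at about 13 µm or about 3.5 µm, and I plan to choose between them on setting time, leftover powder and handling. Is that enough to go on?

The salt here is a potassium phosphate, and neither the paste nor the bath contains ammonium. Fine milling would worry me in a glycerol paste made with diammonium hydrogen phosphate, where it nearly eliminates struvite in favour of dittarmite without using up any more powder. Both of those minerals need ammonium, so neither can form in my specimens, and that trade has no bearing on my choice. I will prepare both sizes, measure setting time, residual powder and handling as planned, and take whichever performs better.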